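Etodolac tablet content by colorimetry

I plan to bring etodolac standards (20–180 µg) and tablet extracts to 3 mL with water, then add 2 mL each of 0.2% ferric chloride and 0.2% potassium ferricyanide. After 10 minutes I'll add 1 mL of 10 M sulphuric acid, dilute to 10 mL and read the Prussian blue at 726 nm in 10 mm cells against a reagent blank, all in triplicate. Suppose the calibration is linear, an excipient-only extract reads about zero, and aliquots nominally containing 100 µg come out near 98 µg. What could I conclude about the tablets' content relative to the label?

Let's start with what makes the blue. Etodolac reduces iron(III), and the reduced iron forms Prussian blue with ferricyanide, so we are measuring reducing power. Could something else in the tablet supply it? Our excipient-only extract reads about zero, which rules out a meaningful additive signal from the formulation. Oxidisable degradation products might still respond, but we have no reason to expect much of them in properly stored tablets.

Next we ask whether everything stays dispersed. Etodolac is poorly soluble in water, so the initial extraction needs a suitable solvent, matched in the standards. Prussian blue is itself a colloid and can settle on standing, so we should read at a consistent time. But our nominal aliquot gives only 10 µg/mL of drug in the final solution, in the middle of a linear calibration. Serious precipitation would tend to bend or scatter that line, and poor extraction would give a low result. For either to hide a substantial content error, it would have to cancel that error almost exactly, which is unlikely.

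We can therefore take 98 µg found against 100 µg expected at face value. The sampled tablets contain on average about 98% of the labelled etodolac, consistent with the claim. We shouldn't treat the 2% gap as a real shortfall, since it is about the size of ordinary error for this kind of assay, and the average doesn't establish tablet-to-tablet uniformity.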